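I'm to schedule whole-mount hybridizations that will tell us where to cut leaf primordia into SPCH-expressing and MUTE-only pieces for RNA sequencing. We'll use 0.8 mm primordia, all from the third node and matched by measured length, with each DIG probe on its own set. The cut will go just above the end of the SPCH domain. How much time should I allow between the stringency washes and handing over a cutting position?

Stage variation is the obvious concern, but matching node and length takes care of that. What affects my calendar is that I'll be certifying a region as empty. Thinly spread positives can escape a test that easily shows a packed zone, so a quick readout could put the cut too low. Our "MUTE-only" pieces would then contain SPCH cells, and we'd credit their transcripts to the wrong stage.

So I can't plan around a simple NBT/BCIP reaction. It can leave dispersed SPCH cells above the base unstained, probably for lack of sensitivity, making both the domain and its overlap with MUTE too small. This doesn't happen in every species, and there's no standard margin I could add.

Both sets need tyramide fluorescence. I'll allow roughly two days for quenching, blocking, anti-DIG, the peroxidase secondary and Alexa Fluor 488 tyramide, having titrated against sense controls beforehand. Clearing in ClearSee with 1% Calcofluor White takes two more. Then I'll book two confocal days for full-length stacks of a dozen primordia per gene, and promise the position after about seven working days.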